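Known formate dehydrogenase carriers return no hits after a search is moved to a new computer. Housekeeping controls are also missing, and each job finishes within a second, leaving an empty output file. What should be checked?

Check the error messages first, because the search is almost certainly failing at startup. Shell redirection creates an empty output file even when the program never runs. Run one housekeeping search directly in the terminal, without the wrapper or any error suppression, then immediately enter `echo $?` to see its exit status.

1. The program may be missing or unable to run. Status 127 usually means a missing command or library, 126 suggests permissions or an incompatible binary, and "Illegal instruction" indicates a CPU mismatch. Locate it with `command -v`, then activate the right environment inside the job script or reinstall it.
2. The database or input paths may be wrong. Use `ls -lLh` on each to reveal broken links and empty files, then switch to absolute paths.
3. The database may be incomplete or incompatible. Compare checksums with the originals and rebuild it using makeblastdb, diamond makedb or hmmpress, as appropriate.
4. A different software version may reject an option, or the temporary directory may be full or unwritable. The error should identify which.

If the direct search works, the fault lies in the wrapper or scheduler environment, and `bash -x` will show what a shell script actually runs. Failing that, recreate the old environment with matching versions.

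Add `set -euo pipefail` to Bash scripts so failures stop the run, and delete the empty outputs, which a pipeline may treat as finished. Confirm one known carrier before relaunching.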